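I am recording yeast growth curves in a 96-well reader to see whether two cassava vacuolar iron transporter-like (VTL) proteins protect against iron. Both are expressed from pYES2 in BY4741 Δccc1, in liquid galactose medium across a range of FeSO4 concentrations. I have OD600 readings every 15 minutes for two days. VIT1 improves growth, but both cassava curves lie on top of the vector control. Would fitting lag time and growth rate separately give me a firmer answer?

Change the host before refining the fit. Plant VTLs that relieve iron sensitivity in DY150, a W303 derivative, can give no relief in BY4741. Your reader depends on the same growth rescue as an agar plate, and no model or number of wells can recover a benefit that the strain does not display.

1. Ask for DY150 Δccc1 and wild-type DY150.
2. Transform the mutant separately with each cassava construct, empty vector, VIT1 and, if available, a VTL known to work. Give the wild type empty vector. VIT1 alone cannot vouch for sensitivity to weaker transporters.
3. Titrate iron again in galactose medium lacking uracil, because agar doses may not carry over to liquid. Choose a level that inhibits the vector-only mutant while positive controls grow, and include wells without added iron and cell-free blanks.
4. Compare each candidate's curve with the vector-only mutant, accepting partial improvement.

This advice rests on slim evidence, so run your existing strains alongside to see whether background matters here. Until then, describe your curves as inconclusive. If DY150 is negative too, try milder iron and examine protein accumulation and localisation.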